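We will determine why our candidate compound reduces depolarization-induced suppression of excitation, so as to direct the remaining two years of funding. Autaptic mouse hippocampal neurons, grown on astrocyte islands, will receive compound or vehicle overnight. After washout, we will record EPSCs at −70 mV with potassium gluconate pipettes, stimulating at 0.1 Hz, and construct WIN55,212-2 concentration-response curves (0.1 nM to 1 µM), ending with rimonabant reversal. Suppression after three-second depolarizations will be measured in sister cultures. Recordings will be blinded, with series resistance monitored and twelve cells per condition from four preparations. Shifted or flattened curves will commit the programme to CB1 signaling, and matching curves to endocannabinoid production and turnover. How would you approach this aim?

The funding rule depends on WIN55,212-2 reporting how CB1 responds to the messenger these neurons actually release, which is 2-AG. Before examining that, I would consider the recording conditions. Autaptic cultures support robust suppression, and potassium gluconate with 0.1 Hz stimulation is appropriate. Rundown could imitate agonist inhibition, but rimonabant reversal checks that. Washout could remove the compound's effect, but the sister cultures will show whether it persists under the same handling.

Receptor reserve could hide a modest loss of CB1 at saturating agonist. However, a full curve should reveal that as a rightward shift, so ordinary downregulation or desensitization is reasonably well covered.

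What remains is that WIN is a synthetic agonist whose receptor contacts and signaling preferences differ from those of 2-AG. Allosteric modulation of CB1 can depend strongly on the agonist, as can the effects of altered coupling partners. A compound that lingers in membranes or changes receptor regulation overnight could therefore weaken 2-AG signaling while leaving the WIN curve nearly intact, although results on such sparing of WIN differ between labs. You would see reduced suppression with matching curves and spend two years on production and turnover when the defect was at the receptor. More cells would not expose that error.

Applied 2-AG tests the relevant response directly, although it is also hydrolysed, so faster breakdown could shift its curve. Blocking that breakdown would separate the two explanations.

I would keep the design but add 2-AG concentration-response curves before committing funds, repeating them under acute monoacylglycerol lipase inhibition if they differ between groups. A deficit that persists would favour CB1 signaling, one that disappears would favour turnover, and normal responses to both agonists would point upstream to production or release, including the calcium trigger. I am fairly confident that WIN alone leaves a real risk of misdirection, though I cannot say whether this compound acts that way.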